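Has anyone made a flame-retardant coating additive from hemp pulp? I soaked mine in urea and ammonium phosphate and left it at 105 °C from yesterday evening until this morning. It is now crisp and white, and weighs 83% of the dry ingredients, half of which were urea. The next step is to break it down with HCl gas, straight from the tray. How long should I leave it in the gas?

Put it back in the oven first. Losing the urea would bring you near 50%, so plenty remains. Unwashed, undercured cellulose goes irreversibly black almost on contact with HCl gas, however white it looks. Keep heating at 105 °C with ventilation until the weight nearly levels off around that target, probably two to three days altogether. That timing comes from cotton with sodium phosphate, but your mixture probably shares the risk, so expose a pinch first. If it stays pale, start with four hours at 1.1 bar.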